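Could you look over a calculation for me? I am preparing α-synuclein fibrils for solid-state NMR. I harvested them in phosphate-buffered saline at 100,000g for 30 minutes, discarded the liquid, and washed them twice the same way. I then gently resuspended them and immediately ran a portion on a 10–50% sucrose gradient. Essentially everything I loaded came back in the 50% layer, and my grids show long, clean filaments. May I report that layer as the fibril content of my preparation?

A 50% sucrose layer can contain dense oligomers as well as fibrils, which matters when an unseparated reaction is loaded. Those oligomers remain in the supernatant under your harvesting conditions, however, so you have already discarded any that formed. Your reading is sound, and you need no additional spin.

Multiply each band's concentration by its fraction volume, divide the amount in the bottom layer by the total recovered, and multiply by 100. Report this as the fibril percentage of the washed preparation, together with your recovery and micrographs, and go on to pack the rotor.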